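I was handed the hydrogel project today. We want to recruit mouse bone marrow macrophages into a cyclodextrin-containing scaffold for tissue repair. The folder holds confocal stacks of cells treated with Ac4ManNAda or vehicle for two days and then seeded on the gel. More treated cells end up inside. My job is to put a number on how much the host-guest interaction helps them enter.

My first thought is to subtract the vehicle counts, but would labeled cells enter any gel more readily? RAW 264.7 cells migrate more after 48 hours in 400 µM Ac4ManNAda, with no cyclodextrin around. Their CD11b climbs, and CD86 and F-actin approach lipopolysaccharide (LPS) levels. They show no nitric oxide response, so a Griess test would falsely reassure me.

I therefore need a cyclodextrin-free gel of matching stiffness. I'll divide one labeled batch among that gel, our scaffold, and scaffold preblocked with amantadine. Scaffold minus plain gel estimates recognition, and blocking should shrink it. Labeled minus vehicle cells in plain gel estimates activation.

Which part of the reagent would be responsible? Soluble adamantanes partly copy the effect in that line, while ManNAc doesn't. I can't assume primary cells agree. I'll compare the full reagent with amantadine and adamantanecarboxylic acid up to 800 µM, ManNAc at five times the labeling dose, equimolar Ac4ManNAc, and LPS, all without cyclodextrin, dividing marker fluorescence by vehicle fluorescence. I'll also check our stock for endotoxin.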